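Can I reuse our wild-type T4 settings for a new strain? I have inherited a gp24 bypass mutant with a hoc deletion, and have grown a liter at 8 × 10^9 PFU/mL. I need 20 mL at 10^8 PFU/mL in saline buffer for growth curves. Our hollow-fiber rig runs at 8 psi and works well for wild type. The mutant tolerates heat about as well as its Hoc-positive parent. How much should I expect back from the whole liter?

Keep that liter out of the rig. Hoc matters little in heat tests, but heads missing both Hoc and gp24 can lose infectivity during hollow-fiber processing, even at pressures as low as yours. The evidence is too sparse to give you a yield.

You also have eighty times the titer you need, so you can afford dilution. Pass a few milliliters through a gravity Sepharose 4B column equilibrated in your final buffer, collect the void-volume peak, and titer it. Keep it cool and near neutral pH.

If you later need bulk concentrate, try a small portion beside wild type, matching the planned pressure, flow and pump passes. Leave another aliquot unpumped in the final buffer for equally long. That day, plate replicates of this control, the feed, the exchanged sample, the concentrate, the permeate and a rinse. Multiply titers by volumes and divide output by input to get recovery. A mutant-specific deficit that leakage, holdup and standing in buffer cannot explain suggests mechanical damage. Commit more only after repeated pilots return enough phage.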